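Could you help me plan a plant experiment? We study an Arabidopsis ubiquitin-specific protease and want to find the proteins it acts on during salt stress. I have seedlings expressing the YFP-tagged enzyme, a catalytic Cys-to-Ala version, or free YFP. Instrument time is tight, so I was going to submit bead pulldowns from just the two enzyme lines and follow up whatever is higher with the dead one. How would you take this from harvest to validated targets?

A pulldown reports only what the bait can still bind, and a Cys-to-Ala deubiquitylase can lose substrates, probably because free ubiquitin lodges in its active site. Your filter would reject those proteins. The evidence comes from blots of one mammalian enzyme, and other mutants trap well, so let your own samples decide.

1. Submit replicates of all three lines, with wild type as your main bait. Free YFP is essential because it lets you discover partners without relying on the mutant.

2. Try lysis with 0.5% NP-40 and 20 mM N-ethylmaleimide. Digest with Benzonase at low salt, then extract and wash at 300 mM NaCl. Seedlings may need adjustments.

3. Blot a pilot for ubiquitin without running off the 8–17 kDa region. Strong mono- or di-ubiquitin bands unique to the mutant warn of blockage, whereas a high smear fits trapping. If trapping fails, carry on with wild type.

4. Most importantly, test each bait against YFP and merge the two hit lists. Start at twofold enrichment and a 5% false discovery rate.

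5. Describe the hits by log2(mutant/wild type), normalised to recovered bait. Positive values point to trapping, and negative values point to a need for an intact or empty active site. Values around zero can still belong to substrates. Keep reproducible wild-type-only proteins, and start with them if the pilot suggested blockage.

6. Confirm the interactions by reciprocal and endogenous immunoprecipitation. Add ethidium bromide for DNA-binding candidates to check for DNA bridging.

7. Purify each candidate from seedlings treated to induce its ubiquitylation, and strip its partners with 1 M NaCl. Incubate it with recombinant enzyme or tag alone, then blot for ubiquitin.

Be careful with knockout plants, too. Losing the enzyme may disturb steps needed to ubiquitylate a target, so a true substrate might show no increase.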